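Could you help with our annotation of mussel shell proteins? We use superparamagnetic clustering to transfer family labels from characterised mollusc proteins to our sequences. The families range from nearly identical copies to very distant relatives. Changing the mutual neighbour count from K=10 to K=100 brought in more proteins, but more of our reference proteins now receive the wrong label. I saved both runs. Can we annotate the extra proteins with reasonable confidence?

Quite possibly. A larger K also rewires established families, so previously clustered proteins can cause most added errors while newcomers are largely right. Check this by scoring reference proteins separately according to whether they were clustered in both runs, newly gained or lost.

If the first group worsened, restart at K=2. Freeze clusters that melt without splitting further, and substitute each one's most central member. Cluster those with the remaining unassigned proteins at K=6, then repeat at 20, 64 and all neighbours. Preserve every earliest assignment, and stop when new labels become unreliable.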